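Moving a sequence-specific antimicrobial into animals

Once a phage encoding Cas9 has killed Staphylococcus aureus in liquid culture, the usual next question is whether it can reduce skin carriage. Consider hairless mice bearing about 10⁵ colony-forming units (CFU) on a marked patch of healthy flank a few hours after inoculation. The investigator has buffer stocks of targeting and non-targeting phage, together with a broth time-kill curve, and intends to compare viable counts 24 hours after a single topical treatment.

The choice of vehicle can decide this experiment. The phage supplies only DNA, from which the bacterium must produce Cas9 and guide RNA, and death follows over hours. A small volume of buffer lasts about 15 minutes on skin. Expression probably stalls as the surface dries, so a sound construct can appear inert at 500 particles per cell, even if it had time to adsorb. A hydrogel keeps the site moist for longer.

Begin by selecting a sterile aqueous gel that lacks antimicrobial ingredients, and verify that it neither inactivates the phage nor kills the strain. Then calculate the dose from the multiplicity of infection (MOI):

Particles per site = MOI × CFU at treatment

Stock titer = particles per site ÷ stock volume per site

Here, an MOI of 500 calls for 5 × 10⁷ particles, supplied by 10 µL at 5 × 10⁹ per mL. Fold this into approximately 40 µL of gel just before use. Because wetting the skin can itself affect bacterial numbers, formulate the non-targeting and phage-free controls identically.

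Anesthetize the animal, deliver the gel by positive-displacement pipette, and spread it to the edges of the patch. The layer is left wet, and the mouse recovers singly, away from loose bedding, before rehousing.

A pilot should establish whether moisture persists for as long as killing takes in broth. Early drying or grooming calls for more gel or a non-absorbent cover in all groups. Any cover must also be sampled at harvest.

The log reduction is the mean log₁₀ CFU of the non-targeting group minus that of the targeting group in the same vehicle. A value near zero should prompt a hydration check before any change of dose or guide.

Support for this practice is limited to one phage and strain on recently colonized skin, and improved contact or retention may contribute. Parallel groups receiving each phage in buffer show whether the vehicle matters in a new system.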